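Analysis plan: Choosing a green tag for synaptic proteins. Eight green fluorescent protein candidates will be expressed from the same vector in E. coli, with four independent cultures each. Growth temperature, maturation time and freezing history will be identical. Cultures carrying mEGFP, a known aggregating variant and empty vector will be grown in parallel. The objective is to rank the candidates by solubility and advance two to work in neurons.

Rank candidates by extraction efficiency in B-PER, a mild detergent reagent, with no sonication. Fluorescent aggregates can enter the supernatant when sonicated, which would inflate the scores of poor candidates and obscure the ranking.

Pellets will receive 4 mL of reagent per gram of wet cells and rock for 15 minutes at room temperature. We will reserve total lysate, centrifuge the remainder above 20,000 × g for 10 minutes, and resuspend pellets to equal volume in B-PER. The endpoint is S/(S + P), calculated from linear-range supernatant (S) and pellet (P) fluorescence after empty-vector subtraction.

A run is valid if S + P approximates the total and mEGFP extracts well. Differences within culture-to-culture variation will count as ties. SDS-PAGE will reveal nonfluorescent, misfolded protein.

Support for this endpoint is practical experience, which is inconsistent across laboratories, so we will check it on three candidates and the controls by lysing split cultures with each method. Because extraction does not prove a protein monomeric, finalists will undergo size-exclusion chromatography, the organized smooth endoplasmic reticulum assay and test fusions.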